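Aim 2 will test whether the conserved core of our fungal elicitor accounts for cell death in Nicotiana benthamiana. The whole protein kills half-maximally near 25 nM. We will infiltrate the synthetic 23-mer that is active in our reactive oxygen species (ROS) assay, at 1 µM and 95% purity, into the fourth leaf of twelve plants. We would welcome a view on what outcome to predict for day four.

I would not promise lesions. This aim changes two things together: how much sequence is present, and whether that sequence is attached to anything. Detaching a short stretch can cost it some activities and spare others. The reason is probably reduced stability or altered conformation, although neither has been tested here.

Your 23-mer could therefore give a good burst and leave the leaf green, even at forty times the protein's half-maximal dose. As written, the aim would take that to mean that death requires another part of the protein. Yet in the one family for which there is evidence, a segment that is nonlethal as a free peptide can kill at 1 µM on a carrier.

Please keep the peptide for ROS and base the death prediction on fusions. Express the identical 23 residues behind a His tag and maltose-binding protein (MBP), along with a version carrying four native residues on each side. Purify on nickel and leave MBP attached. Infiltrate both at 1 µM next to the free peptide, identically purified MBP and the full-length fusion, scoring from day two to five in three independent experiments. State in the aim that a negative peptide alone will not exclude the core.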